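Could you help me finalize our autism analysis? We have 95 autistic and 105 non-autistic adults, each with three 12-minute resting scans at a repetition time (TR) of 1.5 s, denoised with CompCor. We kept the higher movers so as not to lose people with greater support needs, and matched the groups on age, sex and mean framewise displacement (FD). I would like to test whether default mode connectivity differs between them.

Above all, put several principal components of FD features into your group model. Your matching establishes only that average displacement is similar. Rhythmic rocking and stillness broken by jolts can average out alike while leaving different marks on connectivity.

Build the components from twelve numbers per scan. Start with the trace's mean, median, standard deviation, skewness and log maximum, then fit a gamma distribution for its shape and log scale. Apply a maximal overlap wavelet transform. At your TR, levels 3–5 cover roughly 0.01–0.08 Hz, so record their share of the variance. Also record the log of the variance in levels 1–2 (above about 0.08 Hz) divided by that in level 6 (about 0.005–0.01 Hz). Finish with three Hurst indices, which measure persistence, from second differences, their wavelet equivalent, and the slope of log wavelet variance across levels. MATLAB's wfbmesti supplies all three.

Average each person's scans, because one scan gives unreliable spectral and Hurst values. Standardize across all 200 people, run principal component analysis, and begin with five scores as covariates.

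Then find out whether five is enough, as the evidence for that number is thin. Regress the scores out of connectivity and run partial least squares between the twelve features and the residuals, permuting participants to assess significance. While an association remains, add the next component and retest. Even a component with little variance can distinguish groups.

Before writing up, compare the groups on each component and each feature, and verify that two random halves of the sample give similar loadings. Present the default mode result twice, adjusted for mean FD and adjusted for the components.

If the difference holds, it is robust to the motion you measured, though respiration or global signal could still contribute. If it fades, you may have removed artifact, real autism-related variance, or both.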